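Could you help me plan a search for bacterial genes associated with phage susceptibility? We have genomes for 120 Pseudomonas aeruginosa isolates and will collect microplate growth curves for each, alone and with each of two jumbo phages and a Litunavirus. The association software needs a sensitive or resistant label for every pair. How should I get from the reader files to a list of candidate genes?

Your gene list depends on those labels, so base them on a full day of growth. Some jumbo phages of this species don't lyse until the control has plateaued, which is where the conventional virulence index ends. If yours behave that way, it would put sensitive isolates in your resistant group.

1. Give 200 µL of growing cells at OD600 0.1 a 10 µL dose of purified phage at 2 × 10⁸ PFU/mL. Record every 15 minutes for 24 hours.
2. Divide each total area by that isolate's phage-free area. Use below 0.8 as a working definition of sensitive, and review negatives for a dip followed by regrowth.
3. Keep the first time the cumulative ratio goes below 0.8 as a separate speed trait.
4. Spot dilutions from 10⁹ PFU/mL and seek single plaques. Use 0.5% top agar for the Litunavirus, whose hosts liquid screening can miss, and 0.3% for the jumbos, whose plaques firmer agar can hide.

Hits without plaques remain unconfirmed, since induced prophages or lysate carryover might depress growth. Run the association with and without them, correcting for population structure, and follow up first on genes that hold in both analyses.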